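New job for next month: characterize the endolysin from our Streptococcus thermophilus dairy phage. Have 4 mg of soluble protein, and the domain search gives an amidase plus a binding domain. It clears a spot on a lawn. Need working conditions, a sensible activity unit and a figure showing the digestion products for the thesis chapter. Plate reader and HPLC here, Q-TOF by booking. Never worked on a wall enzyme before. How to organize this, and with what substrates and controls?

I'd use turbidity reduction for the conditions and unit, then digest purified peptidoglycan for the figure. Book the Q-TOF for week four and start the wall prep in week one. Four milligrams is plenty, but freeze small aliquots and check that activity survives thawing.

Resuspend washed, mid-exponential host cells to an OD600 near 0.8, starting with 50 mM MES, pH 6, and 100 mM NaCl. Read 200 µL wells every minute for an hour at 37 °C, with roughly 0.1 to 50 µg/mL enzyme. Then vary pH (4.5 to 9), salt (0 to 500 mM), calcium (0 to 10 mM) and temperature (25 to 55 °C). Test EDTA followed by desalting and micromolar zinc rescue, since many amidases need zinc. One frozen batch of cells keeps days comparable.

Define one unit as the amount lowering OD600 by 0.001 per minute under your stated conditions and volume. Use blank-subtracted initial slopes where rate is proportional to dose, and report units per milligram from three independent runs. Include buffer alone, boiled endolysin and mutanolysin as a positive control, plus a catalytic mutant if available.

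For products, boil cells in SDS to inactivate their own hydrolases, wash thoroughly, break them, treat with nucleases and trypsin, and strip wall polysaccharides with acid. Cold HF is standard but needs trained hands and dedicated facilities, so TCA may be more practical. Digest about 0.5 mg overnight with buffer, endolysin, mutanolysin or both, each enzyme at around 50 µg/mL. Boil, spin, reduce the supernatant with borohydride, and run on C18 with a shallow acetonitrile gradient, detecting at 205 nm. Use formic acid for MS.

Stack those four traces for the figure, with peaks assigned by MS/MS. An amidase should deplete the mutanolysin muropeptides and give sugar-free peptides plus free disaccharide. These can elute very early, so start near zero organic. If the double digest is unclear, add endolysin first, since it may need intact wall, and try unstripped walls, since binding may require the polysaccharide.

The domain search only predicts the cut, so look for stems both with and without the first L-Ala (71.037 Da). Before calling it an amidase, confirm from fragment ions that the stems start with that residue. A stem that lacks it but has one more alanine at the C terminus or in the bridge has exactly the same mass.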